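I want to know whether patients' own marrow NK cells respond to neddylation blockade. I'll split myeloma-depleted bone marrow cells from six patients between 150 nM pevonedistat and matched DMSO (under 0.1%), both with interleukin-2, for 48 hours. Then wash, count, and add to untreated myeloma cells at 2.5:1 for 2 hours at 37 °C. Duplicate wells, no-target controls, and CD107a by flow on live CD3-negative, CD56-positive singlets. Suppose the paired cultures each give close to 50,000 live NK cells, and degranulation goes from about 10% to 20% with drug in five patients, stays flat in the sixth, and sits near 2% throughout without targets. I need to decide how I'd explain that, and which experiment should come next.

I'd read this as pevonedistat making marrow NK cells more responsive to myeloma targets, roughly doubling degranulation in five of six patients. The next experiment should test whether that produces more killing, using purified NK cells.

Could 48 hours of drug simply have killed the poor responders? To turn 10% into 20% by selection alone, it would have to remove about half of the NK cells while sparing essentially every responder. That would leave around 25,000 live cells against 50,000 in DMSO, yet both arms give close to 50,000. Hiding such a loss would take substantial compensating proliferation, which is implausible over two days with a drug that tends to stall the cell cycle. The number of responding cells has really risen, from roughly 5,000 to 10,000 per culture, so toxicity doesn't explain the result.

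The no-target controls stay near 2%, so the extra degranulation depends on meeting targets. Both arms share interleukin-2 and solvent, and each patient serves as their own control. Because the drug is washed out and the targets are untreated, the effect arises on the marrow side of the assay. I'll plot all six pairs, including the flat one, although six patients can't tell me how common non-response is.

For the follow-up, I'll sort NK cells from each marrow before treatment and run them beside the unsorted, myeloma-depleted culture, using the same 48-hour exposure and wash. I'll add labelled myeloma cells at several ratios, matched for live NK number, and measure target death at about four hours alongside CD107a, with target-only wells for spontaneous death. Better killing by sorted cells would show that the drug acts directly on NK cells to improve cytotoxicity. A gain confined to the mixed culture would point to an effect through neighbouring marrow cells.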